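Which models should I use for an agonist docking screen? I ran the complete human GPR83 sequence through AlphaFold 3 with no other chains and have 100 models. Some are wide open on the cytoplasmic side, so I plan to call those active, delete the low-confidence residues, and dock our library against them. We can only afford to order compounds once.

Best answer: Predict again before choosing. AlphaFold 3 can put the disordered C-terminal tail into the G protein cavity, where it can prop the helices apart like a partner. Low confidence does not prevent this, and deleting the tail afterward leaves the helices where they were. Display the tail in your open models, then end the input sequence just after helix 8 and rerun. If the opening disappears, the tail is implicated. Choose docking models from the new ensemble, treating any remaining open state as a hypothesis to test.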